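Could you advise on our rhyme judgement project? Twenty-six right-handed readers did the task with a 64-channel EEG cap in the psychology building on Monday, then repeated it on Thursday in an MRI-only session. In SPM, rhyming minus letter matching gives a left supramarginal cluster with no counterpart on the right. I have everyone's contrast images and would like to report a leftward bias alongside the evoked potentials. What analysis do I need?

A one-sided map in a project involving EEG raises a particular concern when the equipment is worn during scanning. The hardware can darken nearby cortex enough for SPM's intensity mask to exclude it, leaving an untested area that looks inactive. Your readers wore the cap three days earlier, so it cannot have affected these images. You can use your existing contrasts without any intensity correction.

Define left and right supramarginal regions as a homologous pair, using an atlas or an independent localiser. Avoid drawing them around the cluster you have found, since that would favour the left in advance. After your routine quality control, extract each reader's mean estimate for rhyming minus letter matching from both regions.

Run a paired t-test on those values and report the mean difference with its confidence interval. This comparison is needed because one side can pass the map threshold while the other narrowly misses it. If the left response is reliably larger, report the leftward bias as planned, noting that the evoked potentials came from a separate session.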